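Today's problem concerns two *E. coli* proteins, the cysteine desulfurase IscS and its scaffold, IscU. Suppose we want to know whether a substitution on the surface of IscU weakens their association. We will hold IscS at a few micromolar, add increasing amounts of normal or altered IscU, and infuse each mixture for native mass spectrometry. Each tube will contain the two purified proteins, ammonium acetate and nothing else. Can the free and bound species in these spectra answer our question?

They can, and ammonium acetate is the right buffer for the job.

You may remember that this pair of proteins can give trouble in it. When we supply iron and cysteine and watch clusters form during infusion, the spray solution is also the reaction medium, and ammonium acetate inhibits that assembly. Healthy proteins can then look slow or dead. For such an experiment, we first compare assembly optically in acetate, formate and Tris/NaCl.

Now look at what is in today's tubes. There is no cysteine and no iron, so nothing turns over. We are measuring binding, and ammonium acetate works for IscS–IscU binding. We therefore proceed in the ordinary way.

First, exchange all the proteins into the same batch of ammonium acetate, since leftover nonvolatile salt broadens the peaks. Measure their concentrations afterward, because some protein is lost during exchange.

Second, spray each protein alone to confirm its mass and oligomeric state. You should see IscS as a dimer.

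Third, prepare the titration with IscS held constant, and let every mixture equilibrate at the same temperature. Keep the concentrations low enough to limit chance association in the droplets.

Fourth, choose gentle source settings that preserve the complexes, and leave them unchanged across both series.

Fifth, assign the IscS dimer carrying zero, one or two IscU molecules. Sum the intensity over the charge states of each species, and plot average occupancy against the IscU added. Repeat with fresh mixtures to see how much the curves vary.

Finally, compare the two curves. If the altered scaffold consistently needs a higher concentration to reach the same occupancy, it binds more weakly. None of this requires an assembly assay or a different salt, so we make up our ammonium acetate and run the titration.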